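A clean, normal sequence from the gene parC seems to say that the cattle bacterium Mycoplasma bovirhinis is susceptible to fluoroquinolones. That can be wrong. Many isolates carry a divergent second version, which primers designed from the reference strain miss, and the mutation associated with low susceptibility often lies only there.

The assay works visibly on one version of its target, which makes its silence about the other convincing. We look for this weakness in imaging bookings too, such as the following.

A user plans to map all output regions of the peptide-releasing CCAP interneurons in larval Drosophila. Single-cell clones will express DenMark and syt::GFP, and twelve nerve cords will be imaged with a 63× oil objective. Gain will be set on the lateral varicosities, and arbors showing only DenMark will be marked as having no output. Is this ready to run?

Here too, one probe must answer for two kinds of target. The reporter corresponds to the primers, dense-core peptide vesicles to the familiar gene, and small clear vesicles to the overlooked version. Since clear vesicles also occur on branches with little or no peptide, the map would show too little output. Unlike the primer mismatch, however, the reporter's preference is only inferred from staining, so a second probe needs structural backing.

We would expand the plan first. In these neurons syt::GFP probably reports mostly dense-core vesicles, and a DenMark-rich arbor can lack it while making clear-vesicle synapses, however bright the varicosities are. Prepare a matching set of nsyb::GFP clones, immunostain both sets for the peptide, and compare them region by region. DenMark with nsyb::GFP but no peptide suggests both input and synaptic output. Book serial-section immunogold electron microscopy for those regions, and look for clustered clear vesicles opposite a postsynaptic thickening.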